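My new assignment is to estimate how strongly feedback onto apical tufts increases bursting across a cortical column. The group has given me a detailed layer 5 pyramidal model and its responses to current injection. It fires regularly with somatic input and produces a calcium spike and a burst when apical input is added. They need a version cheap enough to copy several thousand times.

Above all, I must preserve the electrical distance between the soma and the calcium spike zone. I will place one long, narrow cylinder carrying dendritic channels between the untouched soma and three merged dendritic cylinders. Then I will sweep its length, using this model's axial resistivity, until both regular firing and bursting agree with the original. Bursts can vanish at either extreme, so their absence will not tell me which way to move.

At each length I need to recalculate the ratio of full to reduced dendritic area and use it to scale dendritic capacitance, calcium shell depth, and channel and transporter densities.

Simply collapsing the tree would leave it short. That tends to cost a Purkinje model its tonic phase, whereas here it could erase bursts, and I would wrongly report that feedback does little. I cannot count on more membrane or calcium conductance to compensate.

Because the recipe rests on one Purkinje model, the column waits until tuft synapses evoke comparable somatic and dendritic voltages in both versions.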